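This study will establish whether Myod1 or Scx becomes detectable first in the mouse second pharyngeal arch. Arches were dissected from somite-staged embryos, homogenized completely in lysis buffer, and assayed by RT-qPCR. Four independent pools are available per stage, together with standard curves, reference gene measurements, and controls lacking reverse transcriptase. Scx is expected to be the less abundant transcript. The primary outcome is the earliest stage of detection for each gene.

A weak transcript can go unseen when dense facial mesenchyme is fixed and stained intact, which is why onset calls by HCR belong on fresh-frozen sections. Here the arches were fully homogenized and their RNA was measured in solution, so that concern does not apply. We will use standard qPCR analysis. After checking reference genes and negative controls, we will identify the first stage at which each transcript reproducibly exceeds its assay's detection limit. We will report both limits, and treat detection at the same stage as an unresolved order.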